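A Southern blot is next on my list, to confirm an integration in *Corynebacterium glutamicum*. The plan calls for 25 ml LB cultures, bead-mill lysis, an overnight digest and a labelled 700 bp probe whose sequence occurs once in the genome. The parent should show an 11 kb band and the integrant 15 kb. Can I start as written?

Cross-hybridisation would be most people's concern, but the probe's target is unique.

What bothers me is that the readout depends on intact length while the preparation depends on collisions. Random breaks made during extraction turn a defined size into a spread of smaller ones. Milling can leave this organism's DNA at 2–8 kb, below both bands, so I'd get smears and might blame the digest or the transfer.

Simply soaking these cells in detergent fails. Adding Zymolyase can release about 20 kb DNA, even with no yeast glucan to digest. The product is a mixture, and its protease may be what helps.

I'll give each pellet 30 units of Zymolyase 100T in 2 ml of the full lysis buffer, including 5 mM DTT and 2% each of SDS, Triton X-100 and Tween-80. It gets 50°C for 30 minutes and 37°C for 3 hours, followed by phenol:chloroform extraction by inversion. My margin is narrow, so I'll check that plenty of undigested DNA runs above 15 kb before cutting it.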